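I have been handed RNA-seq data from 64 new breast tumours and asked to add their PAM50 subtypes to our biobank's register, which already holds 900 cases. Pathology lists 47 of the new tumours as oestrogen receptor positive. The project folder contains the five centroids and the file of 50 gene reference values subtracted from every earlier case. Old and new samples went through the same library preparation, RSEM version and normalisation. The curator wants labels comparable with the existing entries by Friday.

Could anything make these labels change between runs? That happens when the centring reference is built from the medians of a freshly drawn subset of tumours. Each draw moves the reference slightly, and tumours lying almost midway between two centroids change sides. If I were building a reference, I would make preliminary calls and then recentre on the equally weighted average of the subtype means.

But the reference is already in the folder, and the new samples were processed just like the old ones. Nothing gets drawn at random, so a given tumour will always receive the same call. Rebuilding the reference from these 64 would only make them less comparable with the register. Ordinary classification against the saved values is right.

1. I will match the 50 gene identifiers across the expression table, reference and centroids, and run our normal sample quality checks.
2. I will take log2 of the normalised expression, with the same offset used for the earlier cases.
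3. For each gene in each tumour, I will subtract the saved reference value.
4. I will calculate the Spearman correlation between each centred profile and each of the five centroids.
5. I will assign the subtype with the highest correlation, recording the runner-up and marking any narrow margins.
6. I will enter the calls along with the reference filename and pipeline version.

The share of receptor-positive tumours in this batch needs no adjustment, because each sample is scored independently of its neighbours. A narrow margin is still worth reporting, since a repeatable label can belong to a biologically intermediate tumour. There are no starting subsets to compare, so one run will do, and the curator can have the table on Friday.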